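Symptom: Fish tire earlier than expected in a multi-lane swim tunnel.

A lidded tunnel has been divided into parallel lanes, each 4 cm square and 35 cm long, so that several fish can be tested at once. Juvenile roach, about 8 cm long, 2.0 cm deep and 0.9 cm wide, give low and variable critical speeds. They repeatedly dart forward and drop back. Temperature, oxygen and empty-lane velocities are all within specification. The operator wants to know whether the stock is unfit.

Likely cause: Each fish takes up nearly 9% of its own lane, which is the area that counts once dividers are fitted. Surging and retreating is typical of such narrow spaces. Locally accelerated flow and an altered gait can together cost roughly 20 to 25% of critical speed, even though the 10% guideline is met and tails never touch the partitions.

Check: Film through the lid. Suspect confinement if the beat keeps quickening after its sweep has stopped widening.

Remedy: Find the largest body's area from π × depth × width / 4, here 1.4 cm². Divide by 0.02 and take the square root, rounding up to lanes 9 cm square. Where throughput forces a compromise, stay below 5% with 6 cm lanes. Retain at least four body lengths. Rescaling old results with the solid-blocking formula leaves about four fifths of the deficit.

Confirm: These limits are untested in roach, and 5% is merely a precaution. Before blaming the stock, run similar-sized fish through the same schedule in a separately calibrated lane near 2%.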